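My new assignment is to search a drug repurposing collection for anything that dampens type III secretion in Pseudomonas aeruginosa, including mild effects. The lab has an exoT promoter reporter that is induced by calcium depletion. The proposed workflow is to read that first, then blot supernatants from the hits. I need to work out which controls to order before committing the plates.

This workflow assumes that less secretion means less promoter activity. In Y. pseudotuberculosis, a yopH reporter can stay flat through a 30–50% loss of secretion. I don't know whether our Pseudomonas reporter shares that weakness, and blotting only hits would never tell me.

I'll order C3 (CAS 443329-02-0) and the strong inhibitor compound 4 (CAS 138323-28-1). Beginning at 50 µM, I'll look for a C3 dose that removes 30–50% of secretion, and run it beside DMSO and 50 µM compound 4. Reporter signal and secreted effector must come from the same low-calcium cultures, in three biological replicates, corrected for density.

If either compound reduces secretion alone, the reporter has a blind spot, though I won't have learned why. If both clearly reduce both readings, I can keep it and spot-check non-hits. If C3 gives no modest inhibition in this organism, I have no grounds to trust the reporter for mild effects.

Unless it passes, I'll measure secreted effector for every drug in the collection.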